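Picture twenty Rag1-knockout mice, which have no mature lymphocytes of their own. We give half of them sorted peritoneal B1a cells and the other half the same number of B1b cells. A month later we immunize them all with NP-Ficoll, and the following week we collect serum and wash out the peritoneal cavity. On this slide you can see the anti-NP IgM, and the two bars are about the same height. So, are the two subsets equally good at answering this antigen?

Those bars cannot tell us. Mice given B1a cells can end up carrying B1b cells too, through CD5 loss or contaminant outgrowth, and dividing by total B cells leaves that mixture hidden. So count both subsets in every mouse, multiplying live lavage cells by each subset's fraction of live cells. Then plot anti-NP IgM against each count, marking the groups. If titers follow B1b numbers within both groups, better than they follow total B1 numbers, suspect CD5-negative responders. The evidence is thin and laboratories disagree, so look for this drift in your own animals.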